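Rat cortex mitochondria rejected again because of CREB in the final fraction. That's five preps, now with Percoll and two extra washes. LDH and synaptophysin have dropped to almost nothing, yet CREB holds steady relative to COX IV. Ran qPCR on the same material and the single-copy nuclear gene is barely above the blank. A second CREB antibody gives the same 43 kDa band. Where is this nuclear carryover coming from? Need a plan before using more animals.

This probably isn't nuclear carryover. Nuclear DNA is near background, and CREB tracks COX IV while the contaminants fall away. Like several other transcription factors, CREB can also reside in mitochondria, so it is unsuitable as a rejection marker, and your five preps may well be fine.

A real mitochondrial pool is my best bet. Next is cross-reaction with a mitochondrial protein, which your second antibody makes less likely, provided it recognizes a different epitope. Soluble nuclear CREB sticking to the outside comes third.

I'd use no more animals until you've worked through the stored material:

1. Blot all five preps for histone H3 and lamin B1 beside a nuclear fraction or homogenate dilution series. Nuclear protein at 0.5, 1, 5 and 10% of the mitochondrial load gives you a useful detection limit.
2. Spike a little genomic DNA into the qPCR samples to confirm that the low signal isn't inhibition.
3. If both checks pass, accept the preps and replace CREB with these markers in your criteria. If H3 or lamin is substantial, repeat the initial clearing spin in future, at about 1,300 g for 3 minutes, and homogenize more gently.

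You can stop there if you only need clean mitochondria. If CREB's location matters, or someone needs convincing, check the band's identity first. Use antibodies against separate regions of total CREB, ideally tested on mitochondria from CREB knockout or knockdown cells. Take particular care with phospho-CREB antibodies, which can recognize pyruvate dehydrogenase E1 alpha at nearly the same size.

Then, on your next scheduled prep, treat fresh mitochondria with about 50 µg/mL proteinase K for 20 to 30 minutes on ice, with and without 1% Triton X-100, and stop with PMSF. Frozen material won't do because its membranes leak. Surface CREB will disappear with TOM20, while internal CREB will survive until detergent is added.

You can also drop the two extra washes, keeping those needed to remove Percoll.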